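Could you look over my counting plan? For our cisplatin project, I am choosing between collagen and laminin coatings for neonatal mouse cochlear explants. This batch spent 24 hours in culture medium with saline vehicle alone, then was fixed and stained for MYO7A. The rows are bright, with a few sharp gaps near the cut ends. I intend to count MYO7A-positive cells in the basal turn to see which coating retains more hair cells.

Counting MYO7A-positive cells can exaggerate death after a day of high-dose cisplatin, around 500 μM, because intact cells temporarily lose the stain, probably through reduced protein synthesis. That situation calls for scoring by phalloidin and nuclear shape. Your batch received only saline, however, so that cause is absent and your plan is sound. Count the positive cells per 100 μm in matched basal segments, staying the same distance from the cut ends. Average the segments within each explant, and compare the coatings using explants as replicates. You need no washout group.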